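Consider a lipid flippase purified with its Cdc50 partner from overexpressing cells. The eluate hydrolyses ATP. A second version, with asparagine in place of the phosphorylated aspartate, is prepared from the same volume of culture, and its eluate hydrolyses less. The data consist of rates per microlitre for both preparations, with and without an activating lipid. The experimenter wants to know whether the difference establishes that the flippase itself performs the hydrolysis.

Write the rate per volume of equivalently prepared eluate as

v = c(k + a) + b,

where c is the complex concentration, k its turnover rate, a the accompanying contaminant activity per complex, and b the independent background.

Let r be mutant yield per litre divided by wild-type yield. An inactive mutant gives v′ = rca + b, so

v − v′ = ck + (1 − r)ca.

Since a is unknown, the difference reliably isolates the flippase only when r is near 1. Yet mutating the aspartate can severely depress expression of both subunits, as D560N does in Drs2p–Cdc50p. Concentrating the eluate to compensate can raise its background to roughly b/r.

The solution is to choose a mutation that removes k while preserving c. Change the glutamate of the actuator domain's dephosphorylation motif to glutamine. In Drs2p this is E342Q, which purifies at wild-type levels.

The yield evidence is qualitative and covers one complex in yeast, so measure r by running eluates from equal culture volumes beside wild-type dilutions. Grow the wild-type volume divided by r. Finally, require normal amounts of both subunits, similar background and no lipid stimulation.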